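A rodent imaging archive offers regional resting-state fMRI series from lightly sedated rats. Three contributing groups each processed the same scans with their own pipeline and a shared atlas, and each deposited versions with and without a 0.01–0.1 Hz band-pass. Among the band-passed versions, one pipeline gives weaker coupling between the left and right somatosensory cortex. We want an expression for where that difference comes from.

Filtering multiplies a signal's Fourier transform by a response, giving Y(f) = H(f)X(f). If the step silently fails, H = 1, whatever the label says. Hence max|filtered − unfiltered| = 0 exposes an inert option, and a spectrum lacking strong attenuation above 0.1 Hz shows that neither copy was band-passed. Test every pipeline both ways.

Correlations depend on the frequencies retained, so, in z = arctanh(r), observed gap = matched gap + mismatch contribution. Ranking documented settings assumes the last term vanishes. Instead, filter all verified unfiltered series identically, recompute each rat's gap, and subtract to estimate that term.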